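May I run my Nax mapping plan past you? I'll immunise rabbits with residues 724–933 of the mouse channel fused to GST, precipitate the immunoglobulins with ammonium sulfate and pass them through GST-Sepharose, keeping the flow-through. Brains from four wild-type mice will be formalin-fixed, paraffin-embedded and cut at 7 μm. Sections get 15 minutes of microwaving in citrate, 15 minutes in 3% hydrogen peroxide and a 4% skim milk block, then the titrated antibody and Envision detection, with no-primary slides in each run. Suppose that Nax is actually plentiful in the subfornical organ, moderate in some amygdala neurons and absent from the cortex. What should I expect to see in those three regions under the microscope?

My first question is what else in this antibody preparation could bind brain. Serum holds roughly 10 mg/mL of IgG, of which perhaps a few percent recognises the immunogen. At an illustrative 1:1,000 dilution, that gives a few tenths of a microgram per millilitre of specific antibody against roughly 10 μg/mL of other IgG. The latter is spread across many specificities, so it usually contributes a weak haze that titration and milk keep down. Anti-GST could amount to several milligrams per 10 mL of serum, within the capacity of a few millilitres of well-loaded resin.

The more serious possibility is recognition of related sodium channels, which are plentiful in cortex and would escape the no-primary control. To spoil the map, that binding would have to rival the moderate amygdala signal. However, residues 724–933 correspond largely to the cytoplasmic linker between domains II and III, which is poorly conserved compared with the membrane segments. Strong cross-reaction is therefore possible but not what I would predict. Knockout tissue would be the best way to establish specificity for an unexpected signal.

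I also wonder whether fixation and peroxide leave enough epitopes. A 210-residue antigen offers several, so losing nearly all of them after citrate retrieval is unlikely, and polymer detection amplifies what remains. The subfornical organ is vascular and lacks a normal blood–brain barrier, but peroxide quenches blood-cell peroxidase, and any detection of resident mouse IgG would appear on the no-primary slides.

I would expect strong staining in the subfornical organ, moderate staining in a subset of amygdala neurons, and only counterstain or faint background in the cortex, with essentially blank no-primary slides. With DAB, the positive cells will be brown. The subfornical organ spans only a few hundred micrometres, so I would collect closely spaced sections through it.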